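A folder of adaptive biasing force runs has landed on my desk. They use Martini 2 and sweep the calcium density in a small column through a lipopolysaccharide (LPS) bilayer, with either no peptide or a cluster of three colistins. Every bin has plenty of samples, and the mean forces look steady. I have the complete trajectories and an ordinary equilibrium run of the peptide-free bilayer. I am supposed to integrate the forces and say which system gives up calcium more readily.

These forces come from averaging over whatever configurations visit each bin, regardless of their physical state. That worries me, because a Martini 2 LPS patch can seize up, water included, once enough calcium is gone. Colistin reduces how much has to go. I could be subtracting a fluid system's force from a frozen one's and getting the peptide's effect backward. A stuck patch would give steady averages too.

So I need mobility as a function of calcium density before I integrate. I will seed equally long restrained runs across both sweeps. For each, I will time-average the in-plane positions of interfacial water, calcium and LPS core into separate density maps, and calculate √⟨|x − ⟨x⟩|²⟩ for every lipid A phosphate. Wherever water forms distinct peaks and the mean fluctuation falls below my equilibrium reference, I will label that density frozen.

My answer will cover only densities that are mobile in both systems. Without any, I cannot tell displacement from freezing. Since this filtering is unvalidated, I will also request atomistic counterparts and put them through identical checks.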